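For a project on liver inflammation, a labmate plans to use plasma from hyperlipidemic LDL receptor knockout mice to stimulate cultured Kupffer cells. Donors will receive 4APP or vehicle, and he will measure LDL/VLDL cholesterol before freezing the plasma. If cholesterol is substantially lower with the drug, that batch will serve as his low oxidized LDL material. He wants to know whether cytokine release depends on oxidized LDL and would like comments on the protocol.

Measure oxidized LDL per volume of donor plasma before treating either batch as low in it. The cells will receive an amount set by LDL concentration multiplied by oxidation per unit of LDL, and cholesterol says nothing about the second term.

That term matters in wild-type C57BL/6 mice. Two days of 4APP takes their LDL/VLDL cholesterol to about half, yet LDL isolated from them has close to double the oxidation per unit of protein. The product suggests that total oxidized LDL stays near its starting level. It isn't established that hyperlipidemic knockouts behave this way, so he should examine his own donors as follows.

1. Collect antioxidant-protected plasma for the assay from every drug and vehicle donor, handling all samples alike.
2. Keep the cholesterol measurement, which shows whether the drug acted.
3. Set up an assay that captures apolipoprotein B (apoB) and detects oxidized phospholipids with the E06 antibody.
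4. Run a dilution series to find a range in which both groups respond linearly. This deserves particular care with lipoprotein-rich plasma, because saturated wells bind about the same number of particles and reveal only oxidation per particle.
5. Assay equal plasma volumes at a single dilution within that range.
6. Express the signal per volume of plasma. Dividing by apoB gives a per-particle value that cannot by itself show the total.
7. Calculate the drug-to-vehicle ratio for this signal and for cholesterol. If the signal has fallen clearly less, cholesterol overstates depletion in these donors.

The per-volume signal is the criterion he should try first. Without it, equal cytokine release from the two batches could lead him to discard oxidized LDL after giving the cells similar amounts of it. He should add the assay to the protocol and designate a batch as depleted only once its oxidized LDL has been shown to fall.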